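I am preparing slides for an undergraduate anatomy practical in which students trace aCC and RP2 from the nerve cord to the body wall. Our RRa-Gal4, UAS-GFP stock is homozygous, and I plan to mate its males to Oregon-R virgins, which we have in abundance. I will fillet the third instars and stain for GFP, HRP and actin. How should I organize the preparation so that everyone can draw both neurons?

The neurons this line labels in third instars depend on how many copies of the driver-GFP chromosome they inherit. One copy shows essentially just aCC, ending on muscle 1, while two also reveal RP2 and its endings on muscles 2, 9 and 10. Every Oregon-R offspring would have one copy, probably leaving your students with only one neuron to draw.

Skip that mating and expand the homozygous stock itself, starting a couple of generations before class. If any bottles contain a balancer, select homozygotes using a marker visible in larvae.

Make a few trial slides first, since the pattern comes from images of one stock and not every lab sees it. Rear these animals exactly as you will the class batch. Look for RP2 behind aCC in each cord hemisegment, and tally the green terminals on all four muscles. Do not count on anti-GFP amplification or a warmer incubator to replace the second copy without trying it.

In class, have students follow GFP, because HRP outlines the other motor axons too.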